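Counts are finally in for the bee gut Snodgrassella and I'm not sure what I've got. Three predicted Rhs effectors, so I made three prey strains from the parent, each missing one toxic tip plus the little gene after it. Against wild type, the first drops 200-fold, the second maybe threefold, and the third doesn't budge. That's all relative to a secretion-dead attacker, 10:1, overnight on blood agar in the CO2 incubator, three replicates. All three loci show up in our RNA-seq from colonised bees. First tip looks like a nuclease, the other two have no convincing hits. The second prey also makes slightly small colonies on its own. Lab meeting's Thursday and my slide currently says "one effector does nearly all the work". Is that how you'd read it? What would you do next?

That's a little further than I'd go. Each prey tells you how sensitive it is without one candidate immunity gene, which isn't quite the same as each toxin's share of the killing. I'd title the slide "Rhs1 gives the strongest self-intoxication phenotype in vitro", and plot the individual replicates on a log scale.

The first result is convincing and fits a nuclease with its immunity protein. The second is unresolved, since threefold is close to plating noise. Your secretion-dead comparison largely controls for slow growth, but a sick prey may also differ in sensitivity. The third could be protected by another immunity gene, poorly deployed on agar, or active only against other species, since a strain can sometimes resist its own delivered toxin even without immunity. Transcripts in bees don't establish delivery on plates.

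I'd work through it in this order:

- Before Thursday, search the genome for extra immunity copies, especially downstream of the rhs genes, where orphan tips and immunity genes accumulate. Run the two unknown tips through HHpred, or AlphaFold followed by Foldseek.
- Restore each immunity gene in the first two prey, alongside empty vector. Rescue would confirm the pairs and make that threefold believable.
- Sequence or independently rebuild the second prey. Its small colonies could reflect polarity, a secondary mutation or the truncated Rhs. If disabling secretion restores colony size, suspect attack by siblings.
- Repeat with five or six replicates, sampling at about four hours and overnight, and check all three transcripts in plate-grown attackers by RT-qPCR.
- Test your original claim by using single-tip mutants as attackers against another susceptible Snodgrassella strain and Gilliamella. Your existing prey strains will do for a first pass, but check Hcp secretion, since Rhs truncations can impair firing. If losing the first tip alone removes most killing while secretion holds, your title stands for those targets.

If the second and third stay quiet, test the tips by inducible expression in E. coli, with and without a periplasmic signal peptide. If one is toxic, compete E. coli, with and without the candidate immunity gene, against an attacker keeping only that antibacterial effector, so the others can't mask it. A control lacking that tip too should still secrete Hcp but not kill. To look for gut-specific activity, co-colonise microbiota-free bees with each Snodgrassella prey and either the wild-type or secretion-dead attacker, counting after five to seven days.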